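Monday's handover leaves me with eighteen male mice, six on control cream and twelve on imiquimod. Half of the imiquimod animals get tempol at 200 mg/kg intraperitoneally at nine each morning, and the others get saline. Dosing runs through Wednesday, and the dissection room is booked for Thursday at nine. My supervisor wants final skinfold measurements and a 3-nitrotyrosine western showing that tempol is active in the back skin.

Wednesday's dose will be too old for this blot. Nitration is down half an hour after tempol but regains its diseased level by the next morning, however much the skin has benefited. So on Thursday I will measure skinfolds first and then dose again, saline controls included. Mouse one gets injected at 9:00 and euthanized at 9:30, mouse two at 9:10 and 9:40, and so on, alternating groups. Each piece of skin goes directly into liquid nitrogen. Any reduction I report will be labeled as measured 30 minutes after injection.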